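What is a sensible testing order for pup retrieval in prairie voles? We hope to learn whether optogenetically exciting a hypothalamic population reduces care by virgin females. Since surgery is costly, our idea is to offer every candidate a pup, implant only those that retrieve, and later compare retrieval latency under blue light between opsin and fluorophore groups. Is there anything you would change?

I would drop the screen, because it may act as an unstimulated baseline. In virgin mice, one such encounter is enough to make activation of perifornical urocortin-3 cell bodies look ineffective on retrieval latency. That needs checking in voles, but stimulating first is the best bet. To check, randomise naive females of both groups to a pup or pup-free session beforehand, and allow screening only if the final group difference survives. For your main cohort, implant unscreened, pup-naive females and run light on, off, on in both groups, expecting any deficit mainly in the last session.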